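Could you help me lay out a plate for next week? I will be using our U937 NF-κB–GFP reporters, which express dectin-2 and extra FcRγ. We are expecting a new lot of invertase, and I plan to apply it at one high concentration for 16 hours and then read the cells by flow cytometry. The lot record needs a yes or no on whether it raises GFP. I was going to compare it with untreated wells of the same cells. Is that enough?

Go ahead with your line, and use its own unstimulated wells as the control. Extra FcRγ becomes a problem in these reporters when you need to distinguish doses. Although it makes them brighter and more sensitive, it raises the baseline and nearly halves the information GFP carries about dose, so for that purpose you would compare lines with and without it by channel capacity. Your record asks only whether one concentration raises GFP, and your control already includes the line's baseline.

1. Seed all wells from one culture at the same density and volume. Three wells per condition is a reasonable layout.

2. Add the new invertase to one set and an equal volume of its buffer to another. If you have a lot that is known to work, add it to a third set as a positive control.

3. Incubate everything together for 16 hours in your usual medium. Don't add mannose to quiet the background, because it also inhibits the dectin-2 response to added ligand.

4. Stain for viability and acquire all wells with the same settings, keeping the brightest cells on scale. Expect noticeable GFP in the buffer wells.

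5. Gate on live single cells and take the median GFP of each well. Treat wells, rather than individual cells, as the replicates within a run.

6. Subtract the average of the buffer wells from the average of the treated wells. Repeat on three separate days, and calculate the mean difference and its confidence interval across days.

If the new lot consistently lifts GFP above the buffer wells, enter yes. If it doesn't and the positive control responds, enter no. If neither preparation gives a response, repeat the plate with a fresh culture before filling in the record.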